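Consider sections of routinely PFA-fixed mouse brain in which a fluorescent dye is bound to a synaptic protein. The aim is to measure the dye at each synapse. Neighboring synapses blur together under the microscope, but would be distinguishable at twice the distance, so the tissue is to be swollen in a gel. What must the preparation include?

The signal comes from dye on proteins, so those proteins must be tied to the gel and carried apart. Standard protocols also soften tissue so that it stretches without tearing. But lightly anchored brain in an acrylamide-rich, acrylate-poor gel already doubles without visible cracks. Since doubling is all we require, softening drops out.

What remains is an hour's anchoring in 0.033 mg/ml acryloyl-X, followed by 30 minutes' shaking on ice in 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml each of APS and TEMED, and 20 µg/ml 4-hydroxy-TEMPO. Both solutions are made in PBS. Polymerize at 37°C for an hour, then swell through three hour-long changes of pure water.

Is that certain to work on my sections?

No. The absence of cracks rests on inspection alone, and labs get different results. In another recipe, unsoftened brain typically cracks or deforms in water, and the difference is unexplained. Keep these conditions together, and compare a spare section's landmarks before and after swelling. If it doubles evenly, stays whole and gives measurable signal, expand the others without softening.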